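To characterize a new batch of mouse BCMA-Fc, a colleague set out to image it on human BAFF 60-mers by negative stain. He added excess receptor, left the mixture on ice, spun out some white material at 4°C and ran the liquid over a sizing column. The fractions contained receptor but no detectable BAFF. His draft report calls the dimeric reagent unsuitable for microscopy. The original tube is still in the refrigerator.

Before filing that report, he should add room-temperature buffer to the white pellet and let it warm. The missing BAFF is probably there. With the related fusion atacicept, BAFF 60-mer precipitates nearly completely in the cold, yet dissolves into whole, decorated particles at room temperature. Loading only a cold supernatant cannot distinguish this behavior from permanent crosslinking. Whether BCMA-Fc acts the same way is unknown, and even the atacicept evidence is limited, so he must see whether an aliquot clears when warm and clouds again on ice.

If it does, the precipitation offers a way to shed excess receptor. For a fresh preparation, he should put each protein in 20 mM HEPES pH 8.2, 130 mM NaCl and supply 2.5 receptor dimers per BAFF subunit. The receptor mass is 2.5 times the BAFF mass, multiplied by the dimer's molecular weight and divided by that of the BAFF subunit. About 3 mg/ml BAFF is a sensible starting concentration.

After an hour on ice and a quick spin at 4°C, he should save the pellet and look for leftover BAFF in the liquid before throwing it away. The pellet then goes into the same buffer at room temperature. Every later stage must stay at that temperature, including any clarifying spin, the running buffer, the column and the collector. A 24 ml Superdex 200 Increase at 0.6 ml/min should deliver the complex before the free receptor.

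He should confirm both components by SDS-PAGE, dilute the unchilled fractions to about 20 µg/ml and apply 2% uranyl formate. Early elution does not exclude aggregates, so he needs a BAFF-only grid for comparison. Bare particles span about 220 Å and atacicept-coated ones about 340 Å, although his reagent may give another size.

If the warmed sample stays cloudy, he can then try a more dilute mixture, additional receptor or monomeric BCMA.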